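When you immunostain cultured embryonic mouse lungs, you might expect markers to label the same cells as in vivo, and read abnormal staining as a phenotype or poor technique. But after six to eight days of culture, the mesothelial markers WT1 and ALDH1A2 and the endothelial marker KDR fail to reproduce their in vivo patterns, even in controls. This rests on unquantified images, and the cause isn't established. Do not assume that you will have a scorable mesothelium, or count missing or abnormal staining as a mutant defect.

This holds for sections of E12.5 lungs grown on membranes at an air-liquid interface in RPMI with 10% fetal calf serum. Whether it extends to other media, stages or antibodies isn't established, so validate those too. All three markers work as usual in uncultured E14.5 lungs.

Other markers still look much as they do in vivo: ACTA2 and TAGLN for smooth muscle, EMCN for endothelium, and POSTN for fibroblast matrix. S100A4 also looks broadly similar, but its in vivo pattern is not completely reproduced, though the evidence for that mismatch is anecdotal. Avoid using explants to time its expression in bronchial smooth muscle.

Start by validating your markers on control explants before scoring any mutants.

1. Grow several independent control explants to your planned end point.
2. Process them identically to uncultured E14.5 lungs and uncultured lungs roughly matching the explants' total age.
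3. Stain them all in the same run for WT1, ALDH1A2, KDR, EMCN and any other marker you plan to use. Score the controls blind.
4. If the E14.5 sections fail, troubleshoot the staining. If the older uncultured lungs differ in the same way as the explants, suspect tissue age.
5. Keep only markers that label their expected structures in both control explants and uncultured lungs.

This selection lets you score smooth muscle, endothelium and fibroblasts, but it does not restore failed staining and can leave you without a mesothelial marker. When mesothelium is your main end point, start with uncultured E14.5 lungs. You can tell that this is working when WT1 and ALDH1A2 label the pleural lining in controls.

If you must study mesothelium in culture, for example because your mutants die before E14.5, run the check above. If the markers fail, first try a shorter culture or an independent mesothelial lineage label, although whether either makes the layer scorable isn't established. Score mesothelium in mutant explants only if you can identify it reliably in matched controls. Otherwise, use uncultured lungs from a stage your mutants reach, or leave that end point out.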